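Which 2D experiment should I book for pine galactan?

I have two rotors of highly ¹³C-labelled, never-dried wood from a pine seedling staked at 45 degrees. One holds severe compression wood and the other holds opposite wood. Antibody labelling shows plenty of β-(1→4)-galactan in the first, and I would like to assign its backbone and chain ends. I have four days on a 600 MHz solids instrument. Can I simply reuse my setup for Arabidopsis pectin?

Best answer: If that setup is direct-polarisation INADEQUATE with fast recycling, I would change it. It relies on galactan moving freely, whereas in compression wood the chains are fairly rigid and disordered, however fresh the sample. Their broad lines run into cellulose, and even cross-polarisation (CP) INADEQUATE leaves gaps. Humidifying is unlikely to rescue it.

Spend your days on identical CP proton-driven spin diffusion (PDSD) spectra of both rotors. Use 30 ms mixing, 1 ms ramped contact, a 2 s recycle delay and 12 kHz spinning. With mixing that short, a carbon mostly shows partners in its own residue.

After processing them alike, pull the galactose C4 rows at 78.5 ppm (backbone) and 69.5 ppm (chain ends). For each, compute compression − k × opposite, starting with the k that equalises cellulose at 89 ppm. Believe only peaks that stay put as you change k and together make a complete galactose pattern. Their areas won't tell you galactan content.

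This advice rests on one pine species, so check your own. Sharp galactan lines favoured by direct polarisation at 2 s, relative to 20 s and CP, would justify your old setup.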